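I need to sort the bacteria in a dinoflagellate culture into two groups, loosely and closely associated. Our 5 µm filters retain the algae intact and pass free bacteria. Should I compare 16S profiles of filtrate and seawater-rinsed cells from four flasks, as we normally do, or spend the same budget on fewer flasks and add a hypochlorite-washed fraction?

People often worry that burst algae will spill bacteria into the filtrate, but yours stay intact on the filter.

Sorting organisms by what a wash removes can go wrong when removal is taken to reveal which side of a cell wall they occupy. After hypochlorite, even an internal bacterium can slip from about a third of reads to under 5%, possibly because its DNA is damaged or because it has a common extracellular form. It then gets mislabelled as a surface dweller.

That mistake requires an attempt to separate attached from internal bacteria, and your "closely associated" group includes both. Seawater rinsing leaves both with the algae, so comparison with filtrate is the proper evidence for the distinction you want. Keep your four flasks and two fractions, and call the taxa consistently enriched in rinsed cells closely associated.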